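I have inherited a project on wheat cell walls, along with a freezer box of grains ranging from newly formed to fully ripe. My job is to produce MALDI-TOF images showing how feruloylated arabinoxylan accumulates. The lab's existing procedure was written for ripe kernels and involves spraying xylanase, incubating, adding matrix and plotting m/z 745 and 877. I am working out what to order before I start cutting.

What changes when I take this procedure to young tissue? Its arabinoxylan is heavily acetylated, and a pentose plus an acetyl is just two daltons lighter than a feruloyl. I should therefore expect big peaks at 743 and 875, with M+2 isotopes sitting unresolved on both targets. An isotope worth a tenth of a major peak can easily bury ferulate worth under a hundredth of the nonferuloylated signal. I would overstate early feruloylation and might miss a rise altogether.

So I need to order acetylxylan esterase, probably family CE6, and spray it together with the GH11 xylanase. A base treatment would cost me the ferulate as well. After checking that the esterase leaves a feruloylated standard intact, I will increase its dose on the youngest grains until no 42 Da ladders remain.

Every stage will get that mixture, with a xylanase-only neighbor for comparison. Once 743 and 875 have dropped out and the targets persist, I can use feruloylated-to-nonferuloylated ratios as a relative measure across development.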